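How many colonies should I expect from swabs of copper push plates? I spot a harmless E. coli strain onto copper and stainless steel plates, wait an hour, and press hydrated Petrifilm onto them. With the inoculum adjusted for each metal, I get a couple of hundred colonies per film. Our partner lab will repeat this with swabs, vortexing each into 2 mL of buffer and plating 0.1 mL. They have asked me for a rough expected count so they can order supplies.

**Best answer:** From copper, expect mostly blank plates. You might guess that swabs yield a few times less because cells stay in the tip, and on steel the methods do nearly agree. On copper, contact plating can give 100–1,000 times more colonies. Copper-injured cells probably recover when pressed onto gel but die during rubbing and vortexing. Your 200 colonies could become zero to two in the entire 2 mL, and your partners intend to plate only a twentieth of that.

Ask them to plate all the liquid and consider a larger area. Then run both methods on separate, equal areas of each metal, matching the inoculum between methods along with timing, medium and incubation. For each metal, calculate G = mean log10(contact count) − mean log10(swab count). G(copper) − G(steel) estimates the part of the gap due to copper. Treat blank swabs as below detection, which makes the gap a lower bound.

The factor varies widely and rests on limited laboratory evidence, so measure it on your own plates before converting anything. Never pool the two labs' counts.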